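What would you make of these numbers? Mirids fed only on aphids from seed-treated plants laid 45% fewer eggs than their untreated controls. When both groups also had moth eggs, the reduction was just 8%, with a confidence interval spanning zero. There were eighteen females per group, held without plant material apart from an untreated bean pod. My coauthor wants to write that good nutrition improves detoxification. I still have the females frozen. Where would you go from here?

My best bet is that females with moth eggs ate fewer treated aphids and so got a smaller dose. Mirids often favour moth eggs, and these data can't separate that from detoxification. It could apply even if you offered the foods on separate days, since well-fed bugs may largely wait out short gaps between egg meals. Next likeliest is that treated aphids are smaller or poorer food, and eggs made up the shortfall. Better tolerance of the same dose comes third.

First test the treatment by diet interaction, for example in a negative binomial model of egg counts allowing for days alive. A significant effect on one diet and none on the other doesn't establish a difference, and with eighteen per group, the interval around 8% may include real harm.

Keep the females frozen, at −80°C if possible, and ask a residue lab about LC-MS/MS for the insecticide and its main metabolites. You may need three pools of six per group, so check detection limits on spare bugs first, and include aphids if you have any. Less of both parent and metabolites in egg-fed females would fit lower intake, while similar totals with a greater metabolite share would hint at faster breakdown. Neither is decisive, since metabolites are excreted and can also arrive in the prey. I wouldn't spend these females on enzyme assays.

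The quickest useful experiment is to count aphids eaten over 48 hours in the same four treatments, with about fifteen females each and predator-free dishes for background deaths. Give them about a week on their diets first, because females fresh from an egg-fed colony may eat few aphids in any treatment, hiding the difference. If eggs sharply cut consumption, lower exposure is the simplest explanation. If they don't, give females on each diet, using clean aphids, the same measured topical dose or solvent alone, and compare fecundity. Protection at equal dose would justify pursuing your coauthor's idea with enzyme or synergist work, while none would point towards prey quality.

For now, provided the interaction holds, I'd write: "The reduction in fecundity was smaller when moth eggs were available, possibly reflecting lower consumption of exposed aphids or improved nutrition. Prey consumption was not measured."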